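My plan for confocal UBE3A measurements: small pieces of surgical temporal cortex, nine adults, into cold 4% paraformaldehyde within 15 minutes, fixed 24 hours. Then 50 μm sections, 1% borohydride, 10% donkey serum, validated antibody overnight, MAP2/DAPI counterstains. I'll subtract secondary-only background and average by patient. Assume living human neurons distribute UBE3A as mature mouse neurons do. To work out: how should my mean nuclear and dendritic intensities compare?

What my detector counts is photons from bound secondary antibody, plus anything else that glows in that channel. In adult human cortex, the obvious extra source is lipofuscin. Borohydride reduces aldehyde fluorescence but leaves those granules, and subtracting an average background won't remove them exactly. However, lipofuscin lies mainly in the cytoplasm of the cell body. With confocal sections, DAPI-defined nuclei and MAP2-defined dendrites, I can largely keep it out of both measurements. If UBE3A had no nuclear enrichment, I would see bright granules beside an unremarkable nucleus, and the same granules in the secondary-only sections. That would not resemble a nucleus filled with signal.

Next I wonder whether UBE3A could degrade or move before fixation. Mature mouse neurons concentrate it in the nucleus, with weaker staining in the cytoplasm and processes, so that is my assumed starting point. To erase that contrast, much of the nuclear pool would have to leave or be selectively destroyed within 15 minutes, plus the time that fixative takes to enter a small piece. UBE3A normally turns over across hours or longer, and at about 100 kDa it does not diffuse readily through nuclear pores. Active export and proteasomal degradation both need energy and slow down in cold, ischaemic tissue. Such a delay can alter phosphorylation or bead some dendrites, but wholesale redistribution is unlikely.

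I also consider antibody penetration, since the middle of a 50 μm section may stain weakly. That could distort the ratio if I compared deep nuclei with superficial dendrites, but measuring both in the same optical planes largely removes the effect.

I therefore expect mean nuclear UBE3A intensity to be clearly higher than mean dendritic intensity after background subtraction, in most or all of the nine patients. Dendrites should show a weaker, probably punctate signal above background.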